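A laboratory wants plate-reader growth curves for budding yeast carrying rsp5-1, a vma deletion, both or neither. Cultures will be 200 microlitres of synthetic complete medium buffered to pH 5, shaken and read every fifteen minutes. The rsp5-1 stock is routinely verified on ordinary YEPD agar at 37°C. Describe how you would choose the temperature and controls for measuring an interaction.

Model answer: The mutant is verified in one environment and will be measured in another. Growth limits can shift with the medium, so the verification doesn't establish what is restrictive in the wells. A rising rsp5-1 curve could be wrongly blamed on reversion or poor heating.

On YEPD plates buffered to pH 5, rsp5-1 and glc7-12 both grow at 37°C, and the severe defect appears in their vma double mutants. Since the cause is unknown, similar behaviour in synthetic liquid is only a suspicion.

I would first grow wild type and rsp5-1 in the reader at 25°C and 37°C, in buffered and unbuffered synthetic medium, recording the final pH because unbuffered cultures acidify. Ordinary YEPD plates would verify the stock, and a probe the well temperature. If rsp5-1 grows in buffer at a true 37°C, I would run all four strains there together, and test whether the double's relative fitness falls below the product of the singles'.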